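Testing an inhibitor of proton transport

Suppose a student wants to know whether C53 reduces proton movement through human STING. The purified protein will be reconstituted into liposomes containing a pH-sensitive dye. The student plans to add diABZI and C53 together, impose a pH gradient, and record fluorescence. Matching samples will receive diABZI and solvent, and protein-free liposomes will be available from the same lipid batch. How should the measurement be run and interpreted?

Compare the initial rate of pH change with and without C53 in aliquots of one liposome preparation, adding agonist and inhibitor together as planned. Using one preparation keeps protein content, vesicle size and dye loading comparable.

Order of addition does matter in intact fibroblasts and U2OS cells. There, C53 supplied with an agonist prevents STING from reaching the Golgi, which could remove LC3 lipidation regardless of proton transport. That outcome is not uniform across laboratories, so cell experiments call for an imaging check and, by default, C53 addition at Golgi arrival. Purified STING in a liposome already sits in the membrane where its activity is measured. It has no journey to interrupt.

First, calibrate the dye against buffers of known pH, using ionophores to equalize the inside and outside. Next, divide the STING liposomes into matched aliquots. Give one set diABZI with solvent and the other diABZI with C53, keeping the final solvent concentration equal. Treat protein-free liposomes in the same two ways to reveal background leak and any effect of the compound on the dye or bilayer.

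Impose the same gradient on every sample, holding temperature and ionic conditions constant, and begin recording immediately. Finish each recording by collapsing the gradient with ionophores, which confirms that a flat trace came from vesicles with a gradient still to lose.

Convert fluorescence to pH and fit the early, linear part of each trace. Subtract the matching protein-free rate from each STING rate. Then calculate fractional inhibition as 1 − (corrected rate with C53 ÷ corrected rate with solvent). Repeat with independent reconstitutions to estimate the variation.

Keep the combined addition, and read a reproducible fall in the corrected rate as inhibition of STING-dependent proton flux.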